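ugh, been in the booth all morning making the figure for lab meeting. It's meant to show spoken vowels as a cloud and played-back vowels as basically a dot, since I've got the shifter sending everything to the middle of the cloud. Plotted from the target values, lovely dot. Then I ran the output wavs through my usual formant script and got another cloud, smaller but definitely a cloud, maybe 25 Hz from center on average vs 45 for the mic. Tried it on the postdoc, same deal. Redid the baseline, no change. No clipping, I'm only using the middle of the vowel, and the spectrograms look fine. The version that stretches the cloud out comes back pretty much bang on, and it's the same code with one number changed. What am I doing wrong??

Probably nothing. The shifter moves each vowel by the target minus its own formant estimate, so its tracking error stays in the audio, and your script adds more. The dot assumes both are perfect. Stretching hides this: an independent 25 Hz error on a 90 Hz cloud gives only about 93.

To check, plot each token's output miss against your script's mic measurement minus the shifter's logged estimate. A slope near one points to tracker disagreement. Tuning LPC order for each speaker may help, but expect some cloud. If the misses instead track the size of the requested shift, check the gain and any shift limit.

For lab meeting, show both measured clouds with the target as a cross, and say playback cut the scatter by about 45%.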